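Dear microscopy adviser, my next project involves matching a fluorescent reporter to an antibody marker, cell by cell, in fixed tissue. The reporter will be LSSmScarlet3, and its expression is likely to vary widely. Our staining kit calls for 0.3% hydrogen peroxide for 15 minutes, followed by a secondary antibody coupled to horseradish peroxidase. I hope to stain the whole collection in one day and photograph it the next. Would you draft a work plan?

Hold back the collection until you have tested the kit's first step. That dose and duration of peroxide leave purified LSSmScarlet3 in buffer without fluorescence. The evidence stops short of fixed tissue, but even a partial loss there could make weakly expressing cells appear negative.

Start with baseline pictures of two expendable samples. Expose one to the kit's block while the other sits in phosphate-buffered saline. Wash them, relocate the same cells, and repeat the pictures with nothing changed on the microscope. Compare how many cells remain detectable and how much signal remains, expressed as background-corrected intensity afterwards over intensity beforehand.

If peroxide performs as well as saline, take one sample through the entire kit. Provided the reporter holds up, follow your original schedule.

If peroxide performs worse, begin by trying an unamplified far-red secondary, which needs no peroxide block. Adopt it if the marker is clearly visible. If you find that you need the kit and its block, move the reporter photography ahead of staining day and register the marker images to those pictures.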